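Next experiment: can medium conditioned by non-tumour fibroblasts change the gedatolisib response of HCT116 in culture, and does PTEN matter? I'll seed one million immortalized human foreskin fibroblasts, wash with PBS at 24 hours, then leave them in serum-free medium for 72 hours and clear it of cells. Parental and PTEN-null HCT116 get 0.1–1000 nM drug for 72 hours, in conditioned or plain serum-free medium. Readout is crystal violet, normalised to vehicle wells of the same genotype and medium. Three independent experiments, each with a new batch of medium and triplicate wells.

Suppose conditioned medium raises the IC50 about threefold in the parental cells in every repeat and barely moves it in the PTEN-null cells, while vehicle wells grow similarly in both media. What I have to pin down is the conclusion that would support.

I'll follow the medium first. It sits on fibroblasts for 72 hours, gaining proteins, vesicles and metabolites, losing some nutrients, and perhaps picking up traces of serum that survived the wash. Clearing removes the cells but leaves all those changes. Could exhaustion simply slow the HCT116 and make them look resistant? A threefold shift by that route should come with an evident growth difference, and my vehicle wells grow similarly. Gross depletion is therefore unlikely, though I haven't identified which change in the medium matters.

Next I follow the drug. It could bind conditioned-medium proteins, be degraded, or stick to plastic differently. To explain the shift, about two thirds of the available gedatolisib would have to disappear. But both genotypes receive the same medium, so that loss should move both curves about threefold, whatever their starting sensitivities. The nearly unmoved PTEN-null curve argues strongly against it, provided that its IC50 lies within my tested range.

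Finally, I follow the cells into the stain. Detached cells leave in the washes, so crystal violet reports attached biomass. Conditioned medium could help cells stick, but a general coating effect should also show in vehicle wells and in the null line. To account for my result, it would have to act only on drug-treated parental cells, which is a less likely explanation than altered growth or survival. The stain won't separate those last two.

I would conclude that medium conditioned by these non-tumour fibroblasts reproducibly makes parental HCT116 about threefold less sensitive to gedatolisib in serum-free culture, without cell contact, and that this protection is largely absent in the PTEN-null derivative. That supports a role for PTEN status in this pair. I'd report both absolute IC50s, since the null cells may already have the resistance that the medium confers. Restoring PTEN would exclude a clonal difference, and naming a secreted factor would take further work.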